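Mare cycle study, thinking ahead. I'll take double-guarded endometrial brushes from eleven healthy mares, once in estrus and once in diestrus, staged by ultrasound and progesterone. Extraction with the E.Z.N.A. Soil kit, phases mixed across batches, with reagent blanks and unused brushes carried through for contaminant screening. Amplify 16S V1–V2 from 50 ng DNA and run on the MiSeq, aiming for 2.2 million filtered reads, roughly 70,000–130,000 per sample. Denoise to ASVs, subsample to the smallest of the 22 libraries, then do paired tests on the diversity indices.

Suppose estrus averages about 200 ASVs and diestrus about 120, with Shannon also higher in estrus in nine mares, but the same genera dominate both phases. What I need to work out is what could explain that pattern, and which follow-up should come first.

Let's picture what changes. With the same dominant genera, we are probably gaining minor members in estrus, perhaps with greater evenness. An open cervix admits vaginal organisms, while secretions and oedema change what survives and what a brush collects. In diestrus, the closed cervix limits new arrivals.

Could we simply be missing rare organisms? At 70,000 reads, a variant at 0.01% still yields about seven reads, and we subsample both phases equally. Depth is very unlikely to create an 80-ASV gap.

Bacterial input deserves more attention. Our 50 ng is mostly horse DNA, so equal mass does not mean equal 16S copies. Scarce template can lose variants before sequencing or give contaminants more weight. Mixed batches, blanks and unused brushes address contamination well, but do not measure template. To explain the gap, loads would need to be low and consistently different between phases.

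Our likeliest reading is a real increase in minor, probably transient, bacteria during estrus over a stable core. We should first run 16S qPCR on the existing extracts and blanks, checking that samples exceed background and that the difference persists at comparable copy input. Paired vaginal and endometrial sampling can then test whether the extra ASVs arrive through the cervix.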